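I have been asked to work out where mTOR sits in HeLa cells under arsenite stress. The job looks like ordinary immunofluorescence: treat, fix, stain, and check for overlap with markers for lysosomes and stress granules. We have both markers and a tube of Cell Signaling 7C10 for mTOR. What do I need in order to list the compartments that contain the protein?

Where mTOR appears in these stressed cells depends on the antibody. 7C10 stains late endosomes and lysosomes, while another mTOR antibody stains stress granules. With our one tube I could overlook a whole pool, so I can't read unstained granules as proof of absence.

One antibody per pool is workable. On separate, identically treated coverslips, I'll pair 7C10 with the lysosomal marker LAMP1, and an antibody reported to stain granule mTOR, probably Santa Cruz sc-1549-R, with the granule marker TIAR. Every entry on my list will name the antibody behind it.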